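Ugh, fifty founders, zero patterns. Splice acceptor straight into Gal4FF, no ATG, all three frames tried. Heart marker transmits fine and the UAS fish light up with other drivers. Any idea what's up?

My best bet is that Gal4FF is too weak as a fusion. Without an ATG or a 2A peptide, it's made at the trapped gene's level and carries whatever protein the upstream exons encode, which can destabilize it or keep it out of the nucleus. It's also a mild activator, so real traps can stay invisible, and more founders may not help. I'd rebuild with Gal4-VP16, whose toxicity is seldom a problem in fusion traps. The gain may depend on your backbone, so test it first. An in-frame GSG-P2A or KalTA4 is also worth trying, but less certain.

Next is a cassette fault shared by all three versions, such as a weak acceptor, a missing branch point, an in-frame stop in the linker or a poor polyA signal. Sequence the whole plasmid and translate from the splice junction. If the acceptor is unproven, replace it with the carp beta-actin or rabbit beta-globin one. Low numbers could contribute too, since only about one intronic insertion in six has the right orientation and frame, but that's less likely if your founders transmit several insertions each.

To tell these apart, run 5' RACE from Gal4FF on a few pools of heart-positive F1 embryos. In-frame joins to endogenous exons point to a protein or sensitivity problem, while absent or cryptic joins point to splicing. Meanwhile, inject the old and new versions into UAS embryos, using about 25 pg of plasmid with and without 25 pg of Tol2 mRNA, with an ATG-containing Gal4FF as a positive control. Image at three days with identical settings. A good trap is dark without transposase and gives fluorescent cells in nearly all embryos with it. If Gal4-VP16 is clearly brighter, raise the brightest 20 to 30% and plan on roughly seven founders per line.

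Before discarding the old founders, cross a few to your brightest UAS line and check 100 or more embryos each at days one, three and five. The heart marker could be hiding faint expression nearby.

If the rebuild doesn't rescue it, give Gal4FF its own Kozak sequence and ATG, as in the Kawakami traps, where it works well. You'll get more patterns, though some will behave as enhancer traps and won't disrupt a gene.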